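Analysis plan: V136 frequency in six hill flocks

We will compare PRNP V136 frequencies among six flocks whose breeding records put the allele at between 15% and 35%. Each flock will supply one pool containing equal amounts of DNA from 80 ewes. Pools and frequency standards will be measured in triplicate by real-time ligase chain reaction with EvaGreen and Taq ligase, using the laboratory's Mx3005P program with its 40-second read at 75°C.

The existing program will be retained. A 40-second read produces earlier wild-type background than a 30-second read and worsens the assay's limits about threefold, so it would need shortening for frequencies near or below 1%. These flocks lie well above that range, where either duration is adequate.

We will fit Ct = a + b × log10(frequency) to standards spanning the expected values and check accuracy with known genomic mixtures. Each pool's mean Ct will then be converted as 10^((Ct − a)/b), and the flocks will be compared on those estimates.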